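Gel filtration is meant to show whether proteins travel together as a complex. However, partners joined by opposite charges can part on the way, as salt screens their attraction and the column dilutes them. A real interaction goes unrecorded.

Protease treatment is meant to identify proteins on a bacterium's exterior. If the envelope leaks, soluble internal proteins disappear too, while an anchored control can persist, possibly through being less accessible. Both methods disturb the most vulnerable part of the sample.

**Exercise**

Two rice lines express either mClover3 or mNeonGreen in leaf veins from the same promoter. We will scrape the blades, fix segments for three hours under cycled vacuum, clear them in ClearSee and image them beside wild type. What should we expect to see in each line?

**Solution**

Similar molecules are being sent through an extracting treatment, which need not spare them equally. ClearSee takes the place of the column or protease. Expect green veins with mClover3, but weak or missing signal with mNeonGreen, falsely suggesting a silenced transgene. Wild type shows background and cannot expose this loss.

Which protein survives has to be learned individually. In rice blades, mClover3 is preserved by scraping together with three hours of fixation, so keep both. Neither scraping nor overnight fixation adequately saves mNeonGreen. Examine that line alive, mounting a scraped 4 cm segment in PBS with the scraped side towards the objective, or change to tdTomato, which needs only 1.5 hours.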